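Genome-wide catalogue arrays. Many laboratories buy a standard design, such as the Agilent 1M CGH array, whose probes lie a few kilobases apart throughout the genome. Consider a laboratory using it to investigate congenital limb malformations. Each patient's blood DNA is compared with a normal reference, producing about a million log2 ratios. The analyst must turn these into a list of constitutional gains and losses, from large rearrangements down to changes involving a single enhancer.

At this spacing, a ten-kilobase variant is represented by only a handful of probes. Segment scores such as ADM-2 increase with both amplitude and the square root of probe count, so such a variant can rank below an extended, faint baseline wave. Raising the score threshold may remove around half of the real events and still leave waves behind.

Detection and filtering should therefore be separate operations. Detect at ADM-2 threshold 6, with GC correction and centralization applied and Fuzzy Zero omitted, taking segments of two or more probes that average beyond ±0.3. Then count the probes that approach a full copy change, meaning at least +0.5 or at most −0.8. A segment stays if these make up at least a third of it, or two probes out of three. Two readers should examine the plots, including uncalled candidate loci, and reportable findings need independent confirmation.

The rule does not apply to mosaics or tumours. Its exact values are provisional on any new design, so compare how many confirmed small variants and refuted calls it retains.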